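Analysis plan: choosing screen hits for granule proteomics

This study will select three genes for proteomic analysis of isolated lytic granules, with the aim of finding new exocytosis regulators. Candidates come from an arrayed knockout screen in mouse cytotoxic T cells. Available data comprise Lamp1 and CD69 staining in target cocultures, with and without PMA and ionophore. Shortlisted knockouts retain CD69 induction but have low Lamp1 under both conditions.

The shortlist may include adhesion genes, because robust degranulation needs integrin-dependent contact even when drugs bypass the TCR. Neither normal CD69 nor centrosome polarisation excludes this.

We will add drugs-only wells and subtract their Lamp1 from drugs-plus-target values. Selective loss of that difference will flag probable contact defects. Only hits with intact flow conjugation, ICAM-1 adhesion and tension-probe pulling will advance, prioritising those with reduced drugs-only secretion.

Because other laboratories' findings conflict, we will first check controls for clear drugs-only secretion and an increment sensitive to LFA-1 blockade.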